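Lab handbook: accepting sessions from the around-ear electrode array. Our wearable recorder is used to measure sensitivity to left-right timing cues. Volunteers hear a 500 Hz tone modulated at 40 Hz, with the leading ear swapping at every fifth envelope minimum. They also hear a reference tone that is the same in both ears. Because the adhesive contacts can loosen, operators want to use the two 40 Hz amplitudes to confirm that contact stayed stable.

1. Move modulation to 80 Hz, keeping eight swaps per second. The swap response has a fifth harmonic at 40 Hz that may inflate the reading with perfect contact, despite the suppression that single phase changes can cause. By 80 Hz, harmonics should be faint.
2. Interleave reference trials with equally large phase jumps, identical in both ears, so that monaural disruption matches.
3. Average complex spectra from two-second epochs, then take magnitudes. Whole switching cycles keep each harmonic in its own bin.
4. For existing sessions, view every multiple of 8 Hz in both conditions. Swap-related peaks at 32 and 48 Hz hint at extra energy at 40 Hz.
5. Compare these with the 40 Hz difference between conditions, since a peak that looks trivial beside the total could explain that gap. Never subtract them, as the sum depends on phase.
6. If the sizes are similar, read envelope encoding from reference trials, and accept sessions on nonharmonic noise and rejection rates. This avoids discarding sound recordings.
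7. Pilot both modulation rates. The harmonic explanation has not been tested directly, and these electrode positions could change the shift's direction.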